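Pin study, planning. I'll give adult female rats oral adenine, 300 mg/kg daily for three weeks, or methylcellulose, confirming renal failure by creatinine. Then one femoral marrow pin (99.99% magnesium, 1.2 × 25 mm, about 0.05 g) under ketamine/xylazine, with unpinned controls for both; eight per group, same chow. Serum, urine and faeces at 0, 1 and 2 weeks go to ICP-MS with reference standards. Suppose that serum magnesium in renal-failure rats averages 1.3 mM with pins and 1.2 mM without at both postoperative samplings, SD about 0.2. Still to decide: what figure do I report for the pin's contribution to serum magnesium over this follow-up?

I start with what measuring implant metals in serum usually relies on. For cobalt or chromium, the background is tiny, so nearly any excess can be assigned to the implant. Magnesium lacks that property: it is abundant, arrives daily in food, exchanges with bone and is regulated by the kidney. ICP-MS will measure the total well, but cannot tell which atoms came from the pin. Could regulation hide much of the release? Certainly, but that would spoil an estimate of corrosion, whereas I want the change in serum concentration. Subtracting the unpinned renal-failure group gives that net effect, with diet and kidney damage shared between groups.

Is a small effect physically reasonable? The pin holds about 50 mg, and its surface is about 1 cm². At a rough corrosion rate of a few tenths of a millimetre to one millimetre per year, it releases around 0.1–0.5 mg daily, against a few milligrams absorbed from chow. Even with impaired excretion, a rise of several percent to a little over ten percent is plausible, so I have no reason to suspect a large hidden elevation.

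I also consider that corrosion is often fastest initially, and weekly samples could miss an early peak. That restricts my claim to the sampled days, but the identical differences at weeks one and two give no sign of accumulation.

The observed difference is 0.1 mM. With eight rats per group and an SD of 0.2, its standard error is 0.1 mM. The two samplings come from the same animals, so I cannot count them as independent.

I would report a net difference of about +0.1 mM, or 8%, at one and two weeks, with a 95% confidence interval of roughly −0.1 to +0.3 mM. That is the best estimate of the pin's effect, compatible with either no rise or a modest one.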